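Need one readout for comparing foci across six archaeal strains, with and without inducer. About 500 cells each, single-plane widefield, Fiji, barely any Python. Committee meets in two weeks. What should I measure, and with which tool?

I'd measure the percentage of cells with at least one focus, using MicrobeJ in Fiji. It needs no coding and tolerates missed, out-of-focus spots better than counts do.

- Outline cells on phase contrast if available, loosening shape limits for irregular archaea.
- Detect maxima in unnormalized, unsaturated images taken with identical settings. Tune the threshold on positive and negative controls, then freeze it.
- Check about 50 cells per condition by eye. With a self-assembling fusion, faint spots from leaky expression can score the same as one bright induced focus. If you see that pattern, make background-subtracted focus intensity your readout instead.
- Plot one point per independent culture, ideally three, with induced and uninduced side by side.

Export intensities, counts and cell areas too, since foci per area works better if nearly every cell has similarly bright spots. If MicrobeJ takes more than an afternoon to get running, use Analyze Particles and Find Maxima. Take one strain through to the final plot before batching.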